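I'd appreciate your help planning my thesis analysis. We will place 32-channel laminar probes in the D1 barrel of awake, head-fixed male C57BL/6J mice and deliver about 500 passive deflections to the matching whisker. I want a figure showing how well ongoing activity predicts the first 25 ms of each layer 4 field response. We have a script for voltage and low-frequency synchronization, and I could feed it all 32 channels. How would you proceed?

In awake mouse barrel cortex, the power band that best predicts the evoked response extends far above 5 Hz, typically to about 27 Hz. If your script uses the conventional 1–5 Hz numerator, it will understate predictability. Tuning that band lifts held-out variance explained by about half, although most variability stays unexplained.

Work from a single field potential channel near layer 4, since extra channels add nothing after tuning.

1. Hold back 30% of trials, and avoid filters that smear responses backward in time.
2. Subtract each response's onset voltage, extract two principal components, and bin each one's weights into quintiles.
3. Calculate activation as the final 10 prestimulus milliseconds' mean minus the mean over −1000 to −200 ms.
4. Using 2-s prestimulus spectra, divide power from 1 Hz to each candidate limit, spanning 5–40 Hz, by 1–50 Hz power.
5. Predict quintile means from activation and the ratio with a Gaussian-kernel support vector machine, picking each recording's limit by five-fold cross-validation.

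For your figure, plot each recording's variance explained on the held-back trials beside its shuffled-label score.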